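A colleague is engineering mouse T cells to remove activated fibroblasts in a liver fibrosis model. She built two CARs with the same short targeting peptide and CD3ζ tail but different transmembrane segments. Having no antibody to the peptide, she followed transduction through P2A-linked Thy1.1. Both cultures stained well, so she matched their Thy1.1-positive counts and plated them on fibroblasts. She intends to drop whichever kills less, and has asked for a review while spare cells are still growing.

Most people would begin by matching Thy1.1-positive counts, as she did. That corrects for transduction, but assumes that marked cells in both cultures contain similar amounts of CAR. The two proteins accumulate separately, and one construct can have a strong marker with almost no receptor while its near twin is fine. She could therefore reject a useful transmembrane segment. Evidence for such failures is limited, and their cause and frequency are unknown, so she should blot her own cells before interpreting the plate.

1. Around day five, measure Thy1.1 again. Wash and lyse about five million cells per construct and untransduced cells from the same preparation. Add a known expressing CAR and marker-free versions if available.
2. Load equal protein on a reducing gel. Probe with an antibody to the cytoplasmic part of CD3ζ, initially near 0.2 µg/mL, confirming that it recognizes both the mouse protein and the CAR's tail.
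3. Detect GAPDH with another host species and fluorescence channel, because small CARs can run close to it.
4. Find endogenous CD3ζ near 16 kDa, then a heavier band absent from untransduced cells. Allow 0.11 kDa per residue and extra for glycosylation. A far heavier band may be uncleaved CAR-Thy1.1.
5. From unsaturated images, calculate CAR signal divided by GAPDH signal, divided by the Thy1.1-positive fraction. This is a rough index with no validated threshold, and it includes receptor inside the cell.

If expression is comparable, she can equalize positive fractions with untransduced cells and base her ratios on Thy1.1 counts. If it differs substantially, she should report the killing comparison as confounded.

A faint or absent CAR band despite good Thy1.1 and endogenous CD3ζ is an expression failure, which extra cells cannot correct. She should sequence the plasmid and test it without the marker cassette. If expression and killing return, she should compare both designs that way, or in another shared format that she verifies afresh.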